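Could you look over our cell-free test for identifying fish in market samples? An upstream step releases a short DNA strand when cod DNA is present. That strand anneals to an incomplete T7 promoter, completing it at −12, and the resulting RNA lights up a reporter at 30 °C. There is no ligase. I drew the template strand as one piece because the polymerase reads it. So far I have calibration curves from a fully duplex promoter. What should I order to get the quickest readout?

Reverse the layout before ordering. Protecting the strand that gets read sounds sensible, but it leaves your nick on the non-template strand, where you should expect roughly twice the response time. A template nick at −12 performs close to an intact promoter.

1. Order one continuous non-template oligo containing an upstream docking arm, the whole promoter and the transcribed region.
2. Order a template oligo covering the transcribed region and the promoter through −12, where its 3′ end lies.
3. Redesign the released strand to supply the remaining template bases and pair stably with the arm. For validation, add it at least equimolar to the construct.
4. Run both layouts beside intact and activator-free controls, using one transcript and enzyme batch. Titrate DNA up to about 100 nM and polymerase over 1–4 U/µL.
5. Record onset delay, half-response time and early slope. Overnight readings can saturate and conceal the difference.

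The evidence is indirect and covers few constructs, so trust the ranking more than the ratio, and set your reading time from your own curves.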